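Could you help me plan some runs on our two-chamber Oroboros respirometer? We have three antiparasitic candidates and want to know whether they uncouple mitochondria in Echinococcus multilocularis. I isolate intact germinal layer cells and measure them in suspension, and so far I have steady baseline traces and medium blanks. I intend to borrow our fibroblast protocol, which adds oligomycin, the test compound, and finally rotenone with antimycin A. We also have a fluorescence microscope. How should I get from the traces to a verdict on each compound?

The most important change concerns your final addition. The fibroblast protocol subtracts whatever remains after rotenone and antimycin A as non-mitochondrial. Intact germinal layer cells can ignore both inhibitors while still responding to uncouplers. Subtraction then leaves a baseline near zero and makes ratios unstable, although the mitochondria are active.

1. Run a pilot with the inhibitors in one chamber and vehicle in the other, and verify the stocks on your fibroblasts. The insensitivity rests on one laboratory's Seahorse observation and is unexplained, so check it in your chambers.
2. If oxygen flux falls to a clear plateau, keep the usual correction. Otherwise, drop the addition and the subtraction, and report the mitochondrial share as undetermined. Do not reject a candidate because the inhibitors fail to reverse its effect.
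3. Use medium containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, with enough cells to keep flux well above your blanks.
4. Titrate FCCP from 0.05 to 1.6 µM to locate its peak. Titrate each candidate separately, since it may need several times more.
5. For each run, record baseline, add oligomycin to 1.5 µM, and let the flux settle. Then add candidate, FCCP or matched DMSO.
6. Calculate **(flux after − flux before) / flux before**, using that chamber's readings on either side of the last addition.
7. Include both controls with every preparation, complete at least three independent experiments, and report concentrations alongside responses.
8. Treat fresh cells for one hour with candidate, FCCP or DMSO, starting at 10 µM compound. Add 0.1 µM TMRE for 30 minutes, wash, and image about 30 aggregates per condition. Divide each aggregate's integrated fluorescence by its area.

Increased oxygen flux together with dimmer TMRE, which indicates lost membrane potential, supports uncoupling.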